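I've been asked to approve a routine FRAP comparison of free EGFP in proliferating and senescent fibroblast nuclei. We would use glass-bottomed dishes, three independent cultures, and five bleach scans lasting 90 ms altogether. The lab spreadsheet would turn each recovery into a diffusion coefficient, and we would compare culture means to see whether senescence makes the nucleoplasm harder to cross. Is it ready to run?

What gives me pause is that the spreadsheet assumes one kind of mover in both groups. If there are really two, the estimate becomes a compromise between them, and it changes with their proportions even when neither changes speed.

The compromise would be lopsided here, because EGFP that barely moves is hit by all five scans. A slow pool of a few percent in senescent nuclei could lower their apparent D, and I would announce that diffusion is hindered when nearly all the protein travels normally. The literature is divided on whether free EGFP has such a pool, so I have to find out for these fibroblasts.

The imaging can stand, provided that we save the nuclear outlines, the exact timings and the recovery tail. The analysis needs rewriting. I'll simulate the 90 ms bleach and the pause after it, and fit each group with one component first. Then I'll average residuals across nuclei, since the only sign may be a slight error in the opening frames. A second pool, started at 5% and 1 µm²/s, stays only if it eliminates an error that repeats across cultures. If its coefficient is poorly defined, I'll share it across nuclei and try fixing it at 0.5 and 1 µm²/s. Fast D and slow fraction will each get their own comparison.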